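A yeast geneticist would naturally assume that a badly mutated gene amounts to a deleted one. But apparently disabling mutations can protect against salt when the deletion sensitizes, possibly because some protein function survives. Testing only the deletion would discredit the right gene.

Likewise, starving HeLa cells releases the kinase mTORC1 from lysosomes, while inhibitors leave it parked there. Another protein complex arrives in the first case and departs in the second, possibly crowded out. In neither example does inactive mean absent.

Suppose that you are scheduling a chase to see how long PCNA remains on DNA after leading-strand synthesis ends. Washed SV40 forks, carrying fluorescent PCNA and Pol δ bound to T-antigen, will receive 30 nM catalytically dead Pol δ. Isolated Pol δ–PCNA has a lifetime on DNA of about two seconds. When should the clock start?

Starting at addition equates supplying an inactive protein with removing the active one. Residual interactions can make those treatments diverge. Like the parked kinase, dead Pol δ still has somewhere to bind, though here it may stabilize the helicase and exclude nothing. The resident lasts minutes with T-antigen, and its runs can lengthen. You would count continuing synthesis as clamp retention.

1. Compare uninterrupted runs with buffer, 30 nM active enzyme and 30 nM dead, exonuclease-deficient enzyme. Matching increases suggest stabilization, and shorter runs with dead than active enzyme suggest displacement.
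2. Follow bulk products under saturating mutant. Normal growth to the unchallenged single-molecule total length probably means that replacement awaits dissociation.
3. Start each fork's clock at its last observed synthesis, recording long enough to catch restarts.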